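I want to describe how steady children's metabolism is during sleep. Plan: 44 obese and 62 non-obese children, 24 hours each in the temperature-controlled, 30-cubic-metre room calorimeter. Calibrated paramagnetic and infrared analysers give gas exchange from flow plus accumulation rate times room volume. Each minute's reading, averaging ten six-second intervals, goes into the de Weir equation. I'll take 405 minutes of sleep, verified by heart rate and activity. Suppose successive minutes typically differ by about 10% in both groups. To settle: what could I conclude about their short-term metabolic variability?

The deciding comparison is between the gas a child exchanges in one minute and the volume in which that exchange is measured. A sleeping child consumes roughly 180 mL of oxygen per minute. In 30,000 litres, this changes the concentration by about 6 ppm per minute, against a background near 209,000 ppm. A 10% change in metabolism is about 18 mL, or only 0.6 ppm.

The accumulation term multiplies every concentration error by the room volume, so an error of 1 ppm in a minute's change becomes 30 mL of oxygen, roughly 17% of the signal. Even a good paramagnetic analyser has noise and pressure sensitivity of around a ppm or more. Averaging ten readings helps, but plausibly leaves errors as large as the whole observed variation. Calibration corrects bias without removing this noise, and the quieter carbon dioxide channel helps little because oxygen dominates the de Weir equation.

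Mixing adds a second limit. Exhaled air takes from tens of seconds to minutes to spread through the room, blurring real changes while passing pockets of air create false ones. Over 405 minutes, the accumulation errors largely cancel against about 70 litres of oxygen consumed, so the overnight mean remains sound. Successive differences get no such benefit.

The 10% therefore cannot be taken as the children's metabolic variability, and much of it is probably measurement noise. Agreement between groups does not show equal steadiness, since both share the same instrument. Establishing the noise floor requires a constant nitrogen and carbon dioxide infusion at a child-sized rate, processed identically and compared in absolute units. Only variance above that floor could be attributed to the children. Averages over roughly 15 to 30 minutes should support a description of slower changes, while minute-scale variability calls for a ventilated hood.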